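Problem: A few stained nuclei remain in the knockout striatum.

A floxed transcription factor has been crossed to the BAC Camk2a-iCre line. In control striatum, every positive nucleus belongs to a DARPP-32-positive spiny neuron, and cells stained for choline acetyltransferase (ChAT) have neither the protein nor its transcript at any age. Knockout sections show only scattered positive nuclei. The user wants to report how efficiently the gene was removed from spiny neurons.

Solution: Use the ordinary comparison with Cre-negative littermates.

Counts from this driver need extra interpretation when the gene is expressed in striatal cholinergic interneurons. The line recombines in roughly four fifths of those cells, so some of the missing signal would then be theirs. Here, ChAT-positive cells never express the gene, and all the control signal belongs to spiny neurons. Recombination in the interneurons cannot alter the count.

1. Stain matched striatal sections from both genotypes together, and image them with identical settings.
2. Count positive nuclei per square millimeter with genotypes concealed, and average within each mouse.
3. Calculate the fraction lost as 1 − (knockout density ÷ control density).
4. Confirm that spiny neuron density is preserved, so that missing cells are not scored as deletion in living ones.

Report the result as the fraction of expressing spiny neurons that lost the protein. The scattered positive cells probably escaped complete recombination or still hold protein made earlier. No cholinergic reporter cross or correction is needed.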